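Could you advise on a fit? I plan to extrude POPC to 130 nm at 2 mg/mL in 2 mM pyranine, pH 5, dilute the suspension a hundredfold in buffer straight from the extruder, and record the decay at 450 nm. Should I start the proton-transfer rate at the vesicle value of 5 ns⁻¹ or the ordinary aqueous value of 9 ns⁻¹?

People usually worry about having enough protonated dye, but pH 5 is some two units below the pKa, so you will have plenty.

More relevant is that your reporter shares the sample with a surface. When much of a solute is crowded against one, weak contacts can change its average behaviour. That is probably why trapped pyranine transfers at about half the bulk rate.

For that slowdown to show, however, trapped molecules must supply much of the light. You never remove the external dye, and your vesicles enclose only around one percent of the original volume. Dilution leaves the dye's proportions unchanged, so the outside population dominates and the decay will look like bulk water. Start at 9 ns⁻¹ and fit the initial decay as usual.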